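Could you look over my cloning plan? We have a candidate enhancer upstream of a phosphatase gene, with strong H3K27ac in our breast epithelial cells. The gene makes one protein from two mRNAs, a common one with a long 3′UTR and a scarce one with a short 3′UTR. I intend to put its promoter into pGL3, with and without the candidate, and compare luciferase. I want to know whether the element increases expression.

Add a second plasmid pair. Enhancers can increase mature mRNA by improving cleavage at a weak polyadenylation site, which pGL3's efficient SV40 site would hide. Keep the native promoter and replace that site entirely with about 100 base pairs spanning your gene's proximal site. Transfect all four plasmids equimolarly. Divide the enhancer's normalized fold change with the proximal site by its fold change with SV40 to estimate the processing effect, and report both fold changes. Evidence covers few genes, so check for reduced read-through, then delete the enhancer and measure endogenous isoforms and total mRNA, with and without stimulation.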